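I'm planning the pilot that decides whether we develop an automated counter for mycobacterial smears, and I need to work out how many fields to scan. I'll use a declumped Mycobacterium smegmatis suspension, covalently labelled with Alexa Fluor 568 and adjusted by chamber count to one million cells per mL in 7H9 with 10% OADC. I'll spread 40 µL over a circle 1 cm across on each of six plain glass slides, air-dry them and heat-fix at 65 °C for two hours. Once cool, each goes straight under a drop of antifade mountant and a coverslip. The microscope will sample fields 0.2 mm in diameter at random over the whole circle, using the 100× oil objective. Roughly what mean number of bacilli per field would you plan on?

Let's start with what we put down. Forty microlitres at a million cells per mL is 40,000 bacilli. The smear is 10 mm across and a field is 0.2 mm across, so the area ratio is 50 squared, or 2,500. That gives 16 per field if the cells stay and we can see them.

We might worry that waxy mycobacteria adhere poorly to plain glass, since stained smears can lose cells during rinsing and decolourising. But our bacillus dries in place, is warmed and is covered, and no liquid is ever poured off. Mountant could shift a few loose cells, but that gives us no grounds for a large loss factor.

Will it still be visible? The dye is covalently attached and robust, and 65 °C should neither destroy it nor disintegrate the cell. Albumin and salts from the medium dry around the bacilli and may add background, though brightly labelled rods should stand out. That unwashed residue could also hold cells at different heights, which matters with the shallow focus of a 100× objective and is cheap to cover.

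As the drop dries, outward flow may carry cells toward the rim, and some may cluster again. That would mislead us if we scanned only the centre, but we are sampling randomly over the whole circle, so it raises the variance and leaves the expected mean essentially unchanged. It does affect how many fields we need. If we assume, for planning, a standard deviation as large as the mean, 100 fields give a standard error of 10% per slide, and about 4% across six slides before any differences between slides. The pilot will tell us the real spread.

We can be fairly confident in planning on about 16 bacilli per field, scanning 100 random fields per slide with a short focus stack at each.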